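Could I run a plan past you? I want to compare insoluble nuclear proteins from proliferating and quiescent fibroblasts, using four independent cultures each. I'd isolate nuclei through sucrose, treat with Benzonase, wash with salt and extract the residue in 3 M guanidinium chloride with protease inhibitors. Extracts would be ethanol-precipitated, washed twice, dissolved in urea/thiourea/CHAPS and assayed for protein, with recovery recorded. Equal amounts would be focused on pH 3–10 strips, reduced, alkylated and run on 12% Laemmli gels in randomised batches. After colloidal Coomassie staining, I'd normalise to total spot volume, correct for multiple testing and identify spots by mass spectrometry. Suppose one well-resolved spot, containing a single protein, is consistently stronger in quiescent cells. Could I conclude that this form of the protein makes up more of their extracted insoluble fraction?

Let's walk the protein from nucleus to spot. Sucrose isolation, Benzonase and salt each remove material, and 3 M guanidinium may leave the toughest aggregates in the pellet. That would matter if we were claiming more protein per cell, but your claim concerns only what was extracted. A protein that merely becomes harder to wash out in quiescence still counts.

Next comes precipitation. Leftover guanidinium could spoil focusing, but it is soluble in ethanol, and two washes should clear it. Some protein may fail to redissolve. Recorded recovery cannot exclude selective loss, although high, similar recoveries would make that an unlikely explanation. Urea can carbamylate proteins and shift them into neighbouring spots, but with fresh, unheated solutions there is little reason for this to favour one cell state. Modification within the cell could also move protein between spots, which your wording about one form already allows.

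Then we reach the gel, where the denominator changes. The assay measures essentially all the redissolved protein, whereas total spot volume includes only what focuses and enters the second dimension. Residual histones and many ribosomal proteins are too basic for these strips, and very large nuclear scaffold proteins or adhering extracellular matrix enter poorly. These could plausibly differ between the states. If quiescent extracts contain more of this invisible material, their total spot volume shrinks, and an unchanged spot rises after normalisation. Fortunately, you load equal protein amounts, so the same gels let us check this.

I would keep the experiment and add one precaution: confirm that the spot is also stronger per microgram loaded, before normalisation, comparing gels within each staining batch. If it is, and recoveries are good and comparable, I am fairly confident that this form makes up more of the extracted insoluble fraction. If the increase appears only after normalisation, there is a real risk that the denominator produced it, and we should claim only a larger share of the resolved proteins.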